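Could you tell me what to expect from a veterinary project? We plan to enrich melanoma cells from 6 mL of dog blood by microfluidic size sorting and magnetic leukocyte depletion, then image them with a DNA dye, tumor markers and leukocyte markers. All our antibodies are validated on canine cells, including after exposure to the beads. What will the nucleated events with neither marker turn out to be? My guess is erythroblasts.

Most people would suspect dog leukocytes that the antibodies fail to recognize, but your validation makes that unlikely. I would look at how you keep objects by size, yet remove and name them by their surface. Such a process collects anything large that has lost its exterior, and then displays it as a blank.

A nucleus stripped of its cell fits that description, and your DNA dye will light it up. In human blood enriched this way, bare nuclei can form about half the background, well ahead of erythroblasts. For dogs that is only a suspicion, but if it holds, your guess would greatly overcount erythroblasts.

To find out, add fluorescent concanavalin A, which binds nuclear envelope glycans. It can bind cell surfaces too, so set its threshold using intact canine cells and deliberately isolated nuclei. Add erythroid and CD41 antibodies that work in dogs. After excluding tumor cells, score lectin-positive, lineage-negative events as bare nuclei, and confirm in brightfield that they lack cytoplasm. If dogs resemble people here, this should be your largest class.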